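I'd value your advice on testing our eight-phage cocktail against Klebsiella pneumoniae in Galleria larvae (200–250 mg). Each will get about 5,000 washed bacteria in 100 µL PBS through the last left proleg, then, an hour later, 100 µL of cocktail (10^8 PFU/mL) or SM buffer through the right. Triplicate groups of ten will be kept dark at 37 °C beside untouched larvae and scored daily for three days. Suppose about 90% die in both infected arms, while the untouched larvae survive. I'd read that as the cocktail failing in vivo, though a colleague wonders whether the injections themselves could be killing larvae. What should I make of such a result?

The volume stands out: 100 µL is about ten times the usual Galleria injection. Two doses put roughly 200 mg of fluid into a 200–250 mg larva, nearly doubling its mass within an hour. Distension, leakage and haemolymph dilution could well kill most larvae without any bacteria. Both infected arms share that injury, so it could hide even complete phage protection, and untouched larvae cannot reveal it.

Your colleague is right, and the result would not show that the cocktail failed. Repeat with 10 µL injections, keeping 5,000 bacteria and concentrating the phage to 10^9 PFU/mL. Include uninfected PBS-plus-SM and PBS-plus-phage groups, and confirm that the inoculum still kills at this volume.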